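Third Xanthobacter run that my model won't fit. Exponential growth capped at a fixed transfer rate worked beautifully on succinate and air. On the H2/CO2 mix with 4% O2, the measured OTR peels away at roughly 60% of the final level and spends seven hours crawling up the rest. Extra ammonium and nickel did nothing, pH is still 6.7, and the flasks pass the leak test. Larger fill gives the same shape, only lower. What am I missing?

A slow approach is expected at 4% O2, and your hard cap probably misses two things. First, it assumes constant headspace oxygen. The same uptake removes a fivefold larger share than on air, so the driving force shrinks during valve closures and across cycles as respiration rises. Check the raw oxygen trace for both dips and drift, though they may explain only part of the bend.

Second, it assumes the cells respire at full speed until oxygen is practically zero. At 4% O2, saturation is only about 45 µM, so at 60% of capacity roughly 18 µM remains. An apparent half-saturation constant of several µM would already slow them, and OTR then creeps up as extra biomass pulls oxygen lower. The same shape at larger fill fits both effects.

Set OTR = kLa × (C* − C), with C* following measured headspace oxygen. Multiply growth and uptake by C/(K + C), and fit one K across both fills, taking kLa from matching air runs and growth rate only from where ln(OTR) is linear.

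Next I'd consider hydrogen or CO2 supply, since their transfer also falls with larger fills. Hydrogen is plausible only if your mix is lean, below roughly four or five parts per part of oxygen. Oxygen-limited cells may also store PHB, which would stretch the crawl and need a storage term.

To separate these, run 2%, 4% and, if your setup is rated for flammable mixtures, 6% O2, holding H2 and CO2 constant. Your 4% is already near the explosion limit. Oxygen kinetics predicts a higher plateau and sharper bend with more oxygen. If the plateau barely moves, raise CO2 and H2 in turn. A sensor spot showing oxygen still falling through the crawl would let you estimate K directly.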